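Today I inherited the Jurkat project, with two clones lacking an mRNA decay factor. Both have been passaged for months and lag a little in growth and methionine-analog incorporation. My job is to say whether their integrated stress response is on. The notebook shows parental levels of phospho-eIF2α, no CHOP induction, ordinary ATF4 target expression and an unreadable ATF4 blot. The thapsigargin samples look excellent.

I am tempted to say no, but any activation here would probably be slight and dampened by feedback. These markers could all miss it. The excellent controls tell me only that I could see a massive response.

What I need is a readout of ATF4 translation. I will put a red fluorophore downstream of its two upstream open reading frames, alongside GFP with its own matching promoter. After transducing fewer than half the cells and sorting with identical gates, I will titrate ISRIB around 500 nM for 24 hours and confirm reporter induction with overnight thapsigargin.

Then I need four independent flow runs, each with at least 5,000 singlets per sample. My score is median cellular red/GFP over the vehicle-treated parental median from that run. I will believe a repeatable increase in both clones if ISRIB lowers it and the blue-tagged decay factor lowers it relative to tag alone.

I must inspect green separately, since losing it inflates my score. ISRIB may also lower parental values, so I will test the genotype-by-treatment interaction. This approach has limited validation, and my day-to-day scatter will determine whether I need more runs.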